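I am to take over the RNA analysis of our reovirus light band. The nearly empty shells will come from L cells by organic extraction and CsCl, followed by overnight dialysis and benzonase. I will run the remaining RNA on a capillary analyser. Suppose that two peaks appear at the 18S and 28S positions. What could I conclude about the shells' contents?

I'd be arguing from "found in the same place" to "part of the same object". Whenever a method can't resolve close neighbours, one inherits the other's signal. I remember this from microscopy of membrane pits: a protein on the edge of a clathrin-coated pit can appear to belong to the caveola next door, until clathrin gets its own colour.

My band is that blurred spot, and cellular complexes could be next door. I might announce trapped ribosomes when the shells held none. Digestion doesn't rescue the argument, since cellular RNA can outlast extraction, CsCl and benzonase with no capsid around it.

So the peaks alone would establish nothing about contents. I need equal numbers of mock-treated cells, processed identically and sampled at the same gradient position. I'll record yields, since autoscaling flatters traces, and compare rRNA by RT-qPCR on equal volumes. Without enrichment, I'll report it as indistinguishable from background. With enrichment, I'll test whether opening the shells makes it nuclease-sensitive, treating the mock likewise.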